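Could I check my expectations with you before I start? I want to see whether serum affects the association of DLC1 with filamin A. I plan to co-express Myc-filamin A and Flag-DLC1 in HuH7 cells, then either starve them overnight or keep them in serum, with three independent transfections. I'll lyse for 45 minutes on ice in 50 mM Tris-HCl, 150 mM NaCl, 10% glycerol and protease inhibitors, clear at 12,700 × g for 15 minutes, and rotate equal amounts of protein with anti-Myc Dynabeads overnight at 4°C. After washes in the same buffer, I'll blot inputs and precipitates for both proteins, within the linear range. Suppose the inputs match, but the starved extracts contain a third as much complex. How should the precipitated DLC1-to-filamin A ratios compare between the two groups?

The beads capture Myc-filamin A whether or not it carries DLC1, so both groups should yield similar filamin A, and the accompanying DLC1 reports how much is in complex. Could DLC1 also stick directly to the beads? With matched inputs and identical washes, that would add similar background to both groups, softening the difference. Even background worth a tenth of the specific serum signal would only move 0.33 to about 0.39. It would have to rival the real signal to obscure a threefold drop.

So expect the starved DLC1-to-filamin A ratio to be roughly a third of the serum ratio, with similar filamin A bands and a weaker DLC1 band.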